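A fly stuck in its food looks like strong evidence. Silence a gene with RNA and you get such flies; cut it in body cells and you get them again. Yet flies born without that gene can be perfectly mobile. The treatments possibly cause unrelated injuries that look alike. Whenever methods share an unspecific endpoint, they can corroborate a false story.

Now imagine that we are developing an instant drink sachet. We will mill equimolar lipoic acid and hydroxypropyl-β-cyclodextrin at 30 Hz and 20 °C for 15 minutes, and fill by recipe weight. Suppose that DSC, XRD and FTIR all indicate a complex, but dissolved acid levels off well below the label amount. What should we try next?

Notice that our confidence in the powder rests on one broad endpoint, reached three times, so a single alternative explanation could undo it all. The stuck fly is our vanished crystal. Inclusion can produce it, but so can destruction. Trusting the instruments, we would diagnose poor solubility and mill harder, when everything left may already have dissolved.

So we next find out how much acid is there. Milling this briefly, even with cooling, can leave only about 60% while the powder still looks complexed. That figure comes from one formulation, and the cause is probably heat and shear at impacts. Sonicate fresh portions in 1:1 methanol and water, filter, and run HPLC at 215 nm alongside unmilled mixture. If recovery is low, extract longer and assay jar rinses. Recalculate dissolution against measured content, checking that dissolved and undissolved acid add up. If much is missing, move to spray-drying or freeze-drying, since a bigger sachet would also carry more of any degradation products.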